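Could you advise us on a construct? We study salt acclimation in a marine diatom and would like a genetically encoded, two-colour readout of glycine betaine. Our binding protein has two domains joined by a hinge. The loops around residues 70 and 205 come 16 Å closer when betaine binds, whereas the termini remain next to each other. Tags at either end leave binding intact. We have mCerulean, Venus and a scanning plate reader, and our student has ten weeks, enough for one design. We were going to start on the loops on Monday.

Start with the termini instead. They already tolerate tags, whereas two large insertions might cripple the hinge or the fold. Their lack of travel does not rule them out, since a change in fluorophore angle can alter FRET by itself.

**Weeks 1–4.** Make an mCerulean–binder–Venus fusion with swappable cassettes. Obtain four circular permutants of each fluorophore and assemble all 25 pairings, native forms included. This matters most, because it samples orientations that nobody can reliably predict.

**Weeks 5–6.** Scan emission with little and plenty of betaine. Advance clones with repeatable, opposite movements of the donor and acceptor peaks, regardless of sign. Brightness changes alone do not qualify.

**Weeks 7–8.** Test linkers of three, five and seven residues, independently on each side.

**Weeks 9–10.** Check for a reversible donor lifetime shift, and titrate with betaine, choline, proline and mixtures. Calibrate again inside the diatom before quoting concentrations.

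This advice has been tested on few scaffolds. If week six brings no hits, turn to exposed loops well away from the binding site.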